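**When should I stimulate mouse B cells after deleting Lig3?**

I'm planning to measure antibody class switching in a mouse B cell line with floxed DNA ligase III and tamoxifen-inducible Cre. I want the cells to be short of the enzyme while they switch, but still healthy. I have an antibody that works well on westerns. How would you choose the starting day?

Most people would blot daily and start when the band vanishes. A band, however, does not establish that the enzyme works. After conditional LIG3 deletion in chicken DT40 cells, extract ligation collapses by days 2 to 3 while the band persists, and apoptosis follows around day 4. Results differ between labs, and the question is unsettled in mouse cells, so assume neither agreement nor mismatch and measure both.

1. Induce deletion beside an untreated culture and follow apoptosis. Harvest at least 30 million cells on days 0, 2 and 3, extending the series if depletion is slower.
2. Freeze and thaw three times in three packed-cell volumes of hypotonic buffer. Bring to 500 mM KCl for 30 minutes at 4°C.
3. Spin for 40 minutes at 14,000 rpm. Dialyze the supernatant overnight into buffer with 400 mM KCl and 10% glycerol, then clear it.
4. Combine 0.5–2 µg extract with 50 ng linearized plasmid in 20 µl of 20 mM HEPES-KOH pH 7.5, 10 mM MgCl2, 80 mM KCl, 1 mM ATP and 1 mM DTT. Leave for an hour at 25°C.
5. Stop with SDS, EDTA and protease for 30 minutes at 37°C, separate on 0.7% agarose, and stain.
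6. Blot those same extracts, using day 0 dilutions in both measurements. Check that 5 µg depleted extract is inactive and that 5 ng purified LIG3β restores joining.

If restorable activity loss outpaces the band, schedule by activity. A parallel decline means your western will do, while persistent joining calls for checking excision and assay specificity.

Cells with inactive extracts still repair breaks through other ligases and might retain some LIG3. Confirm any switching phenotype in nulls sustained by another mitochondrially targeted ligase, which may itself influence repair.

Run the paired time course first, then time stimulation so that switching falls after joining is lost and before apoptosis rises.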